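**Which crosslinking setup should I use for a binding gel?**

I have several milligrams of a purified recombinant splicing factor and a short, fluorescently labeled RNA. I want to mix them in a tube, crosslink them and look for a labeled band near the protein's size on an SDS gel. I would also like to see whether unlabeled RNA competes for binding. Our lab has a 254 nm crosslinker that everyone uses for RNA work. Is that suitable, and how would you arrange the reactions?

Most people would put the reactions under the 254 nm lamp, and for your experiment that is correct.

The habit becomes costly in a different job, namely discovering RNA-binding proteins from cells by phase separation. In HEK293T cells, that capture yields much more protein after 10 minutes in 0.1% formaldehyde than after 400 mJ/cm² of UV, without enriching histone H3 or actin. There you would search with formaldehyde and follow up with UV.

You have milligrams of one pure protein, and your reactions go straight onto a gel. Nothing has to be recovered from an interphase, and a small crosslinked fraction is normally enough to see with labeled RNA. UV also reports the direct contact you are interested in.

1. Mix a fixed amount of labeled RNA with a series of protein concentrations in RNase-free binding buffer. Allow about 20 minutes for binding.
2. Include RNA alone, a complete reaction that will not be irradiated, and a reaction with a protein that does not bind RNA.
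3. For competition, premix the probe with excess unlabeled RNA before adding protein. Use the same RNA in one series and an unrelated RNA of similar length in another.
4. Irradiate open drops on a chilled surface. A dose of 400 mJ/cm² is a reasonable starting point, and you can lower it if the dye bleaches or the protein is damaged.
5. Heat in SDS sample buffer, run the gel and scan for fluorescence.
6. Stain for total protein to check loading and locate the free protein.

Look for a fluorescent band at roughly the combined mass of protein and RNA that requires both protein and irradiation. If the matching competitor weakens it more than the unrelated one does, that supports selective binding.

Go ahead and use the crosslinker your lab already has.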